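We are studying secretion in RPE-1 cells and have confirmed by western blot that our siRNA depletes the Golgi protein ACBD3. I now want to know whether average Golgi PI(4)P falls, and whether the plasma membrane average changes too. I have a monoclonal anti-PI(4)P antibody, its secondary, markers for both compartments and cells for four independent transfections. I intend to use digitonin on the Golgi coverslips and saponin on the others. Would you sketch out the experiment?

Most people would begin with a separate detergent protocol for each compartment, and for you that is correct. Splitting becomes a mistake when it is carried over to purified SNAP-P4C, which shows Golgi, endosomes and plasma membrane together in cold saponin after warm paraformaldehyde and glutaraldehyde fixation. You are detecting the lipid with an antibody. A saponin-only experiment would largely miss the Golgi pool you care about most, so proceed as you intended.

1. From each transfection, seed knockdown and non-targeting control cells for both staining arms. Keep some cells to confirm depletion.
2. Run your antibody's digitonin protocol on the Golgi arm and its saponin protocol on the surface arm. Retain each protocol's own fixation and temperatures, and handle knockdown and control coverslips together.
3. Add the appropriate compartment marker to each arm, and include a secondary-only coverslip.
4. Test specificity on additional control cells. Thirty minutes with 100 nM PI4KIIIβ-IN-10 should weaken Golgi staining, while the same exposure to GSK-A1 should weaken surface staining.
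5. Choose fields in the marker channel and hold acquisition settings constant within each arm. Draw masks from the marker too, so that a Golgi with little lipid is still counted. Note any change in Golgi shape.
6. Calculate each cell's mean intensity minus background. Average these by transfection, then divide knockdown by matched control within each arm.
7. Report both effects with their uncertainty, treating the four transfections as your replicates.

Expect a faint cell outline after digitonin and a faint Golgi after saponin. Neither shows that the lipid is absent there. Your measurements will come from different cells under different conditions, so they cannot provide a single-cell ratio, but the two averages you asked about do not require one.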